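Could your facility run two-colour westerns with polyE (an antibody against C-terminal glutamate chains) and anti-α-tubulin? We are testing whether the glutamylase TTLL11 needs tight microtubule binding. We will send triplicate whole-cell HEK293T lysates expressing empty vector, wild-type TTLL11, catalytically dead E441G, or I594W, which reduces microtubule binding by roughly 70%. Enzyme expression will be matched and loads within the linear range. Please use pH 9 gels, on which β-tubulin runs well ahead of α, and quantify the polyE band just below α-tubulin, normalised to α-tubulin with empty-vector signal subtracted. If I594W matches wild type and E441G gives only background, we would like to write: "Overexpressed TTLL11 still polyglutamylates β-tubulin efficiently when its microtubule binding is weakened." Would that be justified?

The sentence needs the signal to depend on TTLL11 catalysis, to be measured fairly, and to sit on β-tubulin. Empty vector and E441G cover the first. Matched expression and linear loading cover the second.

I594W retains about 30% of its binding, so abundant enzyme could drive modification to a plateau and hide a slower rate. That would undermine a claim that binding is irrelevant, but their wording says "overexpressed" and "weakened". I can accept it if "efficiently" means accumulated product.

That leaves the identity of the band. PolyE recognises glutamate chains regardless of which protein carries them, and these are whole-cell lysates. The second colour locates only α-tubulin. They want the band just below α, yet on these gels β runs well ahead of α. So I can't assign that band to β by position. It could be β slowed by added glutamates, but it could also be an α-tubulin species or an unrelated protein of similar size. Glutamylases can modify other proteins with acidic stretches, and overexpression should favour that.

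Would their controls catch this? A non-tubulin substrate would also give only background with empty vector and E441G. Worse, a soluble substrate would have no need for microtubule binding, so I would expect I594W to modify it as well as wild type does. They could get exactly the predicted pattern while true β-tubulin modification had fallen. I don't know that this is happening, but it would reverse the conclusion, and nothing in the design excludes it.

I therefore need β located directly, with an antibody whose epitope lies outside the modified tail. Overlap with polyE would be encouraging, although a crude lysate could still contain a comigrating protein. Immunoprecipitating β-tubulin from denatured, diluted lysate would show whether the chains are on β itself.

I'll tell them we can run the blots, but that the proposed readout alone would not justify the sentence. We should add a parallel polyE/anti-β-tubulin blot and quantify the signal that coincides with β, then confirm its identity once by immunoprecipitation from the wild-type and I594W samples. If I594W matches wild type on that verified band, they can write the sentence.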